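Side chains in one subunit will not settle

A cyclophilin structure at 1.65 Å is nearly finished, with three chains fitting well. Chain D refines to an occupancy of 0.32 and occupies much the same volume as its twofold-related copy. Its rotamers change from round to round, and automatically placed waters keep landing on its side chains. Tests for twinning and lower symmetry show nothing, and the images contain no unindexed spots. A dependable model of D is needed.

The likely cause is that the map superimposes two weak images of D, which remain mixed at any contour. Separate them in a temporary threefold supercell.

Triple an axis that allows D, its mate and a vacancy to alternate without clashes, confirming that the same space group still reproduces the ordered packing. Enter D once and each ordered chain at all three translations, with every occupancy at 1.0. Reindex accordingly, for example as (3h, k, l).

Next, extend the existing free-R flags to all unmeasured reflections. REFMAC5 needs these entries to fill in the terms that separate the images. If D still looks doubled, check the flags first.

Rebuild D and one set of ordered chains, recopying that set before each NCS-restrained refinement. Judge progress by rotamers, geometry and contacts, because two-thirds of the map terms are calculated.

For deposition, collapse to the original cell, set D and its solvent to 0.33, and refine once against the original data. This remedy has little testing behind it, so confirm the result with R-free and difference density.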